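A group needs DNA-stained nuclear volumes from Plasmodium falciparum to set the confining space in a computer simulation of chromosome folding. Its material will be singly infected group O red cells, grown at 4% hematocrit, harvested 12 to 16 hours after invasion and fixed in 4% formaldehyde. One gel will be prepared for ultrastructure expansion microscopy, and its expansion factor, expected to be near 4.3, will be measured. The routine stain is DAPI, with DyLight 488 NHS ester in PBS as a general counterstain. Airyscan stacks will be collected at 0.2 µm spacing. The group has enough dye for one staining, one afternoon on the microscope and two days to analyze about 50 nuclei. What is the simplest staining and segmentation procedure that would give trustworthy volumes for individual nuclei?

Is thresholding the DAPI signal enough? The requested quantity is DNA-stained volume, so I don't need a nuclear envelope marker. The NHS ester labels protein generally, which helps locate parasites but would not define that boundary.

Could I mistake several nuclei for one? Singly infected cells at 12 to 16 hours contain rings that have not replicated their DNA, and the red cells have no nuclei. Mitochondrial and apicoplast DNA should contribute only small spots, and hemozoin is scant.

Will DAPI be bright enough? The AT-rich genome favors binding, but expansion dilutes the signal by about 4.3 × 4.3 × 4.3 ≈ 80, and water washes may remove some dye. Dim chromatin could then drop below a threshold, so I would fill enclosed holes and inspect every outline, which is feasible for 50 nuclei.

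Is the sampling too coarse? No, the spacing corresponds to 0.2/4.3 ≈ 0.047 µm before expansion, giving many slices through a nucleus roughly a micrometer across.

What could bias every volume? Gels shrink in PBS, and a 5% error in linear scale becomes about 16% in volume, since 1.05³ ≈ 1.16. An oil objective focused into a watery gel could also stretch the apparent depth.

What would I do, then? I would keep the routine DAPI and NHS ester stain, re-expand fully in water and collect complete, unsaturated stacks. I would crop each nucleus, smooth lightly, apply one Otsu threshold per three-dimensional DAPI crop, and keep the main object with its holes filled, checking the outline as I go. Its voxel volume, divided by the cube of the expansion factor, is the result. My two precautions are to measure that factor in the gel as imaged and to use a water-immersion objective. I expect usable individual volumes and am fairly confident of their relative sizes, though less so of the threshold-dependent absolute scale.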